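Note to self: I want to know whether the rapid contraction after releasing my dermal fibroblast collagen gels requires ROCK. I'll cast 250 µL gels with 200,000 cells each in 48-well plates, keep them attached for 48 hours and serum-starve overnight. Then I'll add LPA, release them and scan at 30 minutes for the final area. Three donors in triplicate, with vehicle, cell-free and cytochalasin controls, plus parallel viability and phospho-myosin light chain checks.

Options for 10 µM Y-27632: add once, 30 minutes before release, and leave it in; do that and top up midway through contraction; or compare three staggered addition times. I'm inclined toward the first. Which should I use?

The inhibitor has to act for about an hour in total, with 30 minutes before release and 30 minutes after. Y-27632 is stable in culture medium for much longer than that, and although its binding is reversible, it stays in the well throughout. A top-up would replace nothing that had been lost, while raising the concentration and disturbing a floating gel during the measurement.

The most plausible route to a misleading result is incomplete inhibition at release, which would make contraction look independent of ROCK. A 250 µL gel in a 48-well plate is roughly 2.5 to 3 mm thick when cast, so diffusion is not instantaneous. However, 200,000 fibroblasts should thin an attached gel considerably over two days, collagen offers little barrier to a small molecule, and release exposes the underside. The parallel phospho-myosin light chain measurement already reports whether the drug has affected the pathway. Staggered additions would mainly describe how quickly inhibition develops, which is a separate question and would triple the treated gels.

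A reduction in contraction would also be interpretable. The viability check addresses toxicity, cell-free gels reveal shrinkage of the collagen alone, and cytochalasin shows how much area change persists without an intact actin cytoskeleton. Adding the drug only at the end lets all groups build their matrix under the same conditions. Pretreatment may relax existing tension as well as blunt the response to LPA, but both belong to the question of whether this contraction needs ROCK activity. Y-27632 can inhibit related kinases at 10 µM, which limits the claim to pharmacological evidence, and none of the three schedules would change that. Three donors will show whether the effect is consistent across individuals.

Use the first option. Add 10 µM Y-27632 once, 30 minutes before release, leave it in through LPA stimulation and contraction, and scan at 30 minutes as planned.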